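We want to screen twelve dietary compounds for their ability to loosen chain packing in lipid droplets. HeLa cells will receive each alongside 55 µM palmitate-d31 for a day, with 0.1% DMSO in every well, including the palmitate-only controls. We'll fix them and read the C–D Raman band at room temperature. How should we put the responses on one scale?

Solvent effects would worry most people, but your DMSO is matched throughout.

Every response here is a distance from an extreme starting state, so the standards must reproduce that state. Ones picked for chemical resemblance may pack differently, leaving the baseline misplaced and every distance distorted.

Your controls will have ordered droplets, whose band the obvious palmitic acid-d31/oleic acid blends fail to match, probably from incomplete mixing. With only liquid blends, controls and modest responders could score alike, costing you hits.

Use the phospholipids DOPC and DPPC-d62, which span almost all the cellular range. Dry them from chloroform on calcium fluoride at DOPC/DPPC-d62 ratios of 0–8 in steps of 0.5, and take the fitted ratio as an index of order. Before screening, confirm that palmitate-only droplets resemble nearly pure DPPC-d62, and that droplets given arachidonate as well fit further up the series.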